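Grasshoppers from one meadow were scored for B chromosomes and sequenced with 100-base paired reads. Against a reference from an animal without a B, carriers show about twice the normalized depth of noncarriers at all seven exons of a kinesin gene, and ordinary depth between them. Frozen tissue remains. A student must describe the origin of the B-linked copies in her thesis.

**1. Most people would first match the peaks to exons and declare a retrocopy. What is wrong with that?**

A full duplicate produces the same peaks if its exons stayed conserved while its introns diverged beyond the reach of short-read mapping. This is known from examples in one group of fishes. Its frequency is unmeasured, so she must check her own locus.

**2. What can she do with her existing reads?**

She can seek exon-exon junctions unique to carriers, then assemble the clipped ends and unmapped mates of exonic reads. Continuation into the next exon supports a retrocopy, whereas continuation into divergent intronic sequence supports a full duplicate. Clipping alone fits both. These checks rest on reasoning, while comparing read types is the demonstrated approach.

**3. How should she use the tissue?**

She should obtain long reads from carriers and noncarriers. Genomic alignment showing extra depth through exons and heavily altered introns indicates full duplicates. That alignment can lose true retrocopies, so she must also realign candidates, clipped and unmapped reads included, with splice-aware GMAP to find direct exon joins.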